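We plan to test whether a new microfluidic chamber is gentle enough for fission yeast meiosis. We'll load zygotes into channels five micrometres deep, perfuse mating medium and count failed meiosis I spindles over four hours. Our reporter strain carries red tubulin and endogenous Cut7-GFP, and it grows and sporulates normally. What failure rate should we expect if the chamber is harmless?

Your baseline depends on an engineered molecule behaving like the original. Anything appended to a protein can block its usual contacts or supply new ones, and the consequences are easily attributed to something else. In phage display, a long tagged linker can make a selective peptide look indiscriminately sticky while control phage stay clean. The mechanism there is unknown, but it takes a change of construct to expose the problem.

Your appendage is on the motor that pushes the spindle poles apart. If it weakens that motor, spindles will fail even under perfect conditions, and you might reject a good chamber.

Expect roughly a tenth of meiosis I spindles to collapse with Cut7-GFP, although your construct and conditions may give another figure. Tagged motors can be partly defective in this division while mitosis almost always succeeds, and spore counts miss it because faulty spindles often finish the job. Run the chamber test with red tubulin and untagged Cut7, against ordinary pads. If you need the green signal, first compare tagged and untagged strains in rich-medium mitosis, mating-medium mitosis and meiosis I. Take stacks every minute through breakdown, score collapse directly, and restrict the reporter to phases in which it matches the control.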